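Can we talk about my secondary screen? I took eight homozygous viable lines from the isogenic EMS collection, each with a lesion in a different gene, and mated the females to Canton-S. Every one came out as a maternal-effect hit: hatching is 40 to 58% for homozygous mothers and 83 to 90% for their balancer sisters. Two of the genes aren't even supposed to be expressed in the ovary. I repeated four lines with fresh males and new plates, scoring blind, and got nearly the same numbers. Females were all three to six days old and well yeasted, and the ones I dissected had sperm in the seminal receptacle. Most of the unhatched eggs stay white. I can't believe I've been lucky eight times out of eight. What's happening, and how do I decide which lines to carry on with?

Most likely all eight share a recessive maternal-effect defect from the isogenised parental chromosome. Homozygotes expose it, while the balancer covers it in their sisters.

- Test unmutagenised parental mothers alongside the balancer sisters, or unrelated lines from the collection if the parent is unavailable. Similarly poor hatching implicates the background.
- Intercross lines and test the non-balancer daughters. Different genes should complement, so poor hatching indicates a shared lesion.
- Compare nuclear cycles by DAPI about 50 and 90 minutes after laying. Reanalyse every genotype without embryos stalled where the parent's fail. If both controls now agree, favour lines differing from both. This misses mutations acting at that same stage.
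- Test each mutation over a deficiency or independent null from another background, with deficiency or null heterozygotes as controls.

Keep lines that still hatch poorly in that last test, then confirm by transgenic rescue or germline RNAi. Start with the six ovary-expressed genes, but discard nothing yet, since similar hatch rates can hide different failures.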